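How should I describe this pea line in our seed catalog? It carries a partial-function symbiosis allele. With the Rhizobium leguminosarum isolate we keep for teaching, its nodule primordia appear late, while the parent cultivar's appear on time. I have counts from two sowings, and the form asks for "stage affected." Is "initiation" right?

Your counts arise from plant and bacterium together. A mediocre partner can exaggerate a weak allele's early delay while the parent looks normal. Evidence for this is limited and comes from Medicago, so check it in pea. Rank several strains by the parent's shoot dry weight under low nitrogen. Inoculate both lines with your isolate and, separately, the best alternative at equal density. Follow primordia, white nodules and pink nodules, testing whether the gap between lines changes with strain. Enter "initiation" if the delay persists with both. Meanwhile, write "delayed with this isolate" and name it.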